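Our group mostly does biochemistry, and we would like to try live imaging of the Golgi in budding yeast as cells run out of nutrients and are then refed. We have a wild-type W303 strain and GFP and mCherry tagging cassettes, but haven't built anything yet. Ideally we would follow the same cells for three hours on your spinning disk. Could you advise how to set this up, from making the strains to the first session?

I'd tag Vrg4 with GFP at its N terminus (early Golgi) and Sec7 with mCherry at its C terminus (late Golgi). Starvation can dislodge peripheral proteins like Sec7, so also build a version with an integral membrane protein tagged instead, such as Drs2 (three C-terminal mCherry copies), Tlg2 (N-terminal tag) or Sys1, and check that it stays punctate in your starvation medium. Check junctions and growth, and use ADE2-repaired W303 or add 100 mg/l adenine to suppress autofluorescence.

Grow cells in synthetic complete medium to OD600 0.4 and attach them to a concanavalin A-coated glass dish at 30°C. Try 20 minutes fed, 100 without glucose and 60 refed, washing three times per switch, or use a flow chamber.

Start with a 100× objective, autofocus, low power, 100 ms exposures and 0.5 µm steps every five minutes. Following individual cisternae needs short bursts at two-second intervals. Include a fed control to reveal light damage.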